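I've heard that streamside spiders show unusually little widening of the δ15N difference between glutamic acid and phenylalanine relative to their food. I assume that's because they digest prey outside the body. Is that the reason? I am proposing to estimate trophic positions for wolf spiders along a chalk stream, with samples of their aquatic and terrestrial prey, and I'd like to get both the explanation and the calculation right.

External digestion could be the reason, but the cause hasn't been settled. Guanine accumulation is another candidate, as is a protein-rich diet, which would affect other predators as well. What you heard about the pattern is right: streamside wolf spiders appear to add much less to Glx−Phe than the standard 7.6‰. The usual equation therefore probably underestimates their trophic position (TP), and you handle that the same way under any of these explanations.

First, measure δ15N in Glx and Phe for replicate spiders and prey, and call each sample's difference D.

Second, estimate f, the proportion of dietary protein supplied by algae as against C3 plants, for predators and prey alike. You can pair essential amino acid δ13C with fatty acids, provided you first verify that the stream prey are supported by algae. Being off by 0.1 changes TP by around 0.15.

Third, set the producer value to β_mix = 3.4f − 8.4(1 − f). Avoid deriving it from prey assumed to be at level 2, because common detritivores and some nominal plant feeders on banks come out at 2.5 to 3.

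Fourth, calculate the spiders' position, assuming the chain contains just one spider step:

TP = 2 + (D − β_mix − 1.89) / 7.64

This is the choice that matters most. It gives about three quarters of a level more than TP = 1 + (D − β_mix) / 7.64, which you should still use for algae-grazing mayflies.

Fifth, propagate the uncertainty in D, f and all four constants. The standard deviations are 1.39‰ for spider enrichment, 0.6‰ for ordinary enrichment, 0.9‰ for the algal baseline and 1.6‰ for the plant baseline.

In the proposal, list external digestion among the possible causes, and commit to the separate spider step with 1.89‰ as your working value.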